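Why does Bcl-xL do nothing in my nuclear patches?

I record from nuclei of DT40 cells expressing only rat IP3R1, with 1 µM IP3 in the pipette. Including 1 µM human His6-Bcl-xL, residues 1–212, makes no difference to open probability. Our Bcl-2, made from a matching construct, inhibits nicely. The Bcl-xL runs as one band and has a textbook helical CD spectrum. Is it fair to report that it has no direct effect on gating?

Your construct stops at residue 212, so it lacks the C-terminal membrane anchor. Purified Bcl-2 manages without that segment, but Bcl-xL can lose its inhibition, even though both bind the same receptor regions. CD cannot reveal this, because the shortened protein folds well and can even be more stable.

First, make residues 1–233, keeping the tag at the N terminus. Get an intact mass or run isoelectric focusing, because soluble material from E. coli may have lost part of its tail while still binding nickel and giving one band. Inclusion bodies or cell-free synthesis into nanodiscs are your fallbacks.

Second, show that the batch works on a membrane. Mix dye-filled liposomes with 100 nM Bax, 20 nM cBid or Bim, and 8–500 nM Bcl-xL, taking release without Bcl-xL as 100%. A few tens of nanomolar should roughly halve it. Your present construct may need 5–10 µM, so go that high before calling it dead.

Third, check that your baseline is submaximal. With 200 nM free Ca²⁺ and 5 mM ATP, your IP3 dose should give an open probability of roughly a quarter. Avoid 10 µM IP3, which can mask inhibition, and add a 100 nM condition to catch sensitization.

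Fourth, compare 0.1, 0.3 and 1 µM full-length protein with vehicle and 1–212. Keep your anchorless Bcl-2 as the positive control, but only as purified protein, since it cannot be relied on in cells. If 1–212 is the only inactive protein, report that the anchor is required under your conditions.

Finally, try full-length K87D, which should barely affect opening. It is less stable and weaker against Bax, so its failure means something only if it retains liposome activity.

This advice rests on few recordings of one isoform and establishes neither a mechanism nor the anchor's role in cells. Whether Bcl-xL also sensitizes is unsettled, so check constructs when comparing papers.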